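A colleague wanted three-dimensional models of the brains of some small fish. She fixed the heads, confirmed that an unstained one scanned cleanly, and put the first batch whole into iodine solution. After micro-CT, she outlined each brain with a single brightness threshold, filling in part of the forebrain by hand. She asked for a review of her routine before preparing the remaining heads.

Staining heads whole is the natural first choice, but lenses absorb so much iodine that they harden the X-ray beam. The resulting dark band may explain her missing forebrain, and an unstained scan cannot predict it.

Before staining the rest, she should make a small cut at each corneal margin, sever the ligament and muscle holding the lens, and lift it out, leaving the eye cup behind. The skulls can remain closed, since regularly renewed stain arrives within days. Evidence for the artefact is limited, so she should compare the orbits across her batches.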